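How far can an expectation travel from its source?

Chemists firing aluminium at fluorinated liquids may predict product yield by scaling from a reference liquid according to exposed fluorine. Triflate salts give far less than predicted, probably through competing reactions or product loss, despite having similar fluorinated groups.

Geneticists assign sex from the relative sequencing coverage of the X chromosome. Human cutoffs leave typical ewes unassigned on one sheep reference genome, where coverage runs low, possibly because the assembly is incomplete. Both predictions make the newcomer resemble the reference.

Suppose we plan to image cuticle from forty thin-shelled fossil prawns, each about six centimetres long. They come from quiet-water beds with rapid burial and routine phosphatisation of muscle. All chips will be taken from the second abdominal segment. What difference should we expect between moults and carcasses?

The familiar expectation, that moults lose their inner lamination, also has a reference group, thick-shelled lobsters, and projects their behaviour onto others. Prawns are our triflate or sheep, and expecting lobster-like loss risks turning moults into carcasses.

Be prepared for no difference. On the little evidence available, prawn moults can retain even fine inner laminae, so these do not justify "probable carcass". With no separate clusters, we cannot simply move a cutoff.

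1. Look for muscle under visible and 365 nm light, and enter "carcass" if present.
2. Verify absence by comparing spectra from several spots with local muscle and cuticle.
3. Enter "moult" for well-exposed, empty bodies, most confidently if only the carapace is missing.
4. Leave the others indeterminate.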